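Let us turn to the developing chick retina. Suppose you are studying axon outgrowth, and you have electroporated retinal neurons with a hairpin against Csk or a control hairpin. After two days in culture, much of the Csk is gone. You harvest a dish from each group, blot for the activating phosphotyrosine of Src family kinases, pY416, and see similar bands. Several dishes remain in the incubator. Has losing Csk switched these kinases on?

You cannot tell yet. Csk works at the plasma membrane, and your lysate includes internal kinase that may never have responded. So biotinylate the remaining cells with a cold, membrane-impermeable reagent, quench, and lyse in Triton with phosphatase inhibitors. Leave out SDS, because the unlabeled kinases must ride along with surface proteins onto streptavidin beads. Divide bead pY416 by input pY416, then compare knockdown with its paired control. More on the beads with unchanged input points to local activation. The evidence comes from mouse cortical neurons, so pilot this in chick, including unbiotinylated cells.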